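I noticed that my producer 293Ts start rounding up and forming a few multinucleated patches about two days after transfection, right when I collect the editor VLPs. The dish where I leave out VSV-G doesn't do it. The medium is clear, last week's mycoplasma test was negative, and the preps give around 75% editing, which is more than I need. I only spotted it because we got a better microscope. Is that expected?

Yes, that's expected. VSV-G is a fusion protein and is somewhat toxic when overexpressed, so producer 293Ts commonly round up and form a few syncytia by 48 hours. Your dish without VSV-G is the right control and points straight to that explanation. With clear medium, a negative mycoplasma test and 75% editing, I wouldn't change the protocol.

A few routine habits are enough to keep the preps consistent:

1. Clear the harvest at about 500 × g for five minutes and pass it through a 0.45 µm PES or PVDF filter, if you don't already, since fused cells shed debris.
2. Pipette gently against the wall of the dish, because the monolayer lifts easily at this stage.
3. Take a photo of a typical dish on the new microscope, so you have a reference for what a good prep looks like.

It would only deserve attention if most of the monolayer began fusing or detaching well before harvest and editing fell too. In that case, check whether the medium has turned yellow, since acidity triggers VSV-G fusion, and try fresh medium the morning after transfection or a little less VSV-G plasmid. Your cells have most likely been doing this all along, so carry on collecting as usual.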